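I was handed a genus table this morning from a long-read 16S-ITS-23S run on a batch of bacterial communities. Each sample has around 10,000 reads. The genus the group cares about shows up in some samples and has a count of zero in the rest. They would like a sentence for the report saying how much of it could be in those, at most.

My reflex is 3/N, or 0.03%, but that assumes unbiased recovery. These workflows can entirely miss a genus making up a tenth of one community while finding it in another, so neither our depth nor our positives give me a ceiling.

I'll request short-read 16S on the same DNA, with known positives and blanks, and quote its validated limit wherever it also finds nothing. Until then I'll write, "Not detected; this does not establish low abundance." Labs' experiences differ, so I should also put a mock community through our workflow.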